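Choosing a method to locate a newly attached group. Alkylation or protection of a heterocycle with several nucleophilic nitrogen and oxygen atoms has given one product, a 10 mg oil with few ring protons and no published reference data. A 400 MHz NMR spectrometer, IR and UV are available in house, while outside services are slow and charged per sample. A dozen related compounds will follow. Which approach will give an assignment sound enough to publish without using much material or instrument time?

Use HMBC together with the carbon shift of the attached group. This relies on the new group's own protons, so having few ring protons matters little, and you recover the sample.

1. Dissolve all 10 mg in 0.55 mL of acid-free deuterated solvent and record proton and edited HSQC spectra, taking about 20 minutes.
2. Check the attached carbon. Simple methyl or methylene groups usually fall at 28 to 55 ppm on nitrogen and 53 to 72 on oxygen. Alkoxymethyl groups appear around 70 to 82 and 88 to 96 respectively.
3. Run HMBC optimised for 8 Hz for one to two hours. A group on ring nitrogen normally correlates with its flanking carbons, while one on oxygen reaches only one ring carbon. A missing peak proves little, so repeat at 5 Hz if necessary.
4. Add a selective NOE experiment to distinguish candidate nitrogens through neighbouring substituents, and an overnight carbon spectrum for publication.

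IR gives useful support if a carbonyl disappears, whereas UV needs reference compounds. If ambiguity remains, try proton-nitrogen HMBC overnight. Reserve outside crystallography, on a salt or solid derivative, for unresolved cases or groups without useful protons.

Assign the first compound thoroughly, then use HSQC and a short HMBC for the other twelve. Keep any minor isomer, since a pair makes the strongest comparison.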